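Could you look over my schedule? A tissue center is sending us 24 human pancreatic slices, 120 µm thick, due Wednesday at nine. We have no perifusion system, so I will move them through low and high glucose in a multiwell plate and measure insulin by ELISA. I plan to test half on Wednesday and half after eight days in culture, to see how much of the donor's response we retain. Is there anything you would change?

Move your first assay to Thursday morning, about 24 hours after delivery. Newly cut or newly shipped slices respond weakly to glucose, and ordinary preincubation does not seem to fix that. The weakness lies in the tissue, so expect it in plates too. Wednesday's value could make a real decline in culture look like perfect preservation.

1. Before delivery, prepare BrainPhys containing 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Limit self-digestion with soybean trypsin inhibitor at 100 µg/mL, plus aprotinin and chymostatin at 10 µg/mL each.
2. Unpack into collagen- and fibronectin-coated 35 mm dishes with gas-permeable perfluorocarbon bottoms, allowing 1 mL and no more than three slices per dish. Avoid submerged transwells, where the tissue can become hypoxic.
3. Leave them for a day in a humidified 30 °C incubator at atmospheric oxygen, feeding every 8–12 hours.
4. On Thursday, give them 60–90 minutes of shaking in 3 mM glucose Krebs buffer at 37 °C. Follow with fresh changes of buffer to stand in for the 90-minute perifusion flush.
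5. Transfer them through 3 mM glucose, 16.7 mM glucose, 3 mM glucose and finally 30 mM KCl. Keep times and volumes equal, and save every supernatant.
6. Divide stimulated insulin by basal insulin for each well. Confirm that replicate basal values are consistent and that glucose and KCl both raise release. Examine raw amounts as well, since leaky slices give low ratios.
7. Repeat identically on day eight, comparing only within this donor.

Recovery after transport is inferred from limited evidence on recovery after cutting, and the ideal interval is unknown. If you can spare neighboring slices, assay some on Wednesday to see the difference yourself. There is no correction factor that would turn that reading into your baseline.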